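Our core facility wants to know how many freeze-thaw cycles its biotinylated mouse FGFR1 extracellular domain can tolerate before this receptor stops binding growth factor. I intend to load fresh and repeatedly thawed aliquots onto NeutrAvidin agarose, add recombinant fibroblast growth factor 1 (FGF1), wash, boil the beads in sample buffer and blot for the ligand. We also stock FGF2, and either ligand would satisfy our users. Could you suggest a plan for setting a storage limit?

Choose your ligand before testing the aliquots. Recombinant FGF1 binds strongly to streptavidin-agarose itself, and boiling releases it along with receptor-bound ligand. Whether NeutrAvidin agarose shares this behavior is unsettled. If it does, ruined receptor could still give a convincing band, and your storage limit would be too generous.

1. Incubate FGF1 and FGF2 separately with receptor-free resin, using your intended resin volume, dose and washes.
2. Blot those eluates beside matching fresh-receptor pull-downs and known fractions of the input.
3. Keep FGF1 if empty resin retains far less than receptor resin does. If only FGF1 sticks, take FGF2, which works for tagged FGFR1 captured on streptavidin-agarose from human U2OS cells. If both stick, try other blocking, washes or supports and retest.
4. Run the thawed series with an empty-resin lane. Calculate (ligand signal − empty-resin signal) ÷ captured receptor.
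5. Repeat with less ligand before calling an aliquot unchanged, since saturation can hide weakened binding.

Set the limit using the ligand that passes, and name that ligand on the storage sheet.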